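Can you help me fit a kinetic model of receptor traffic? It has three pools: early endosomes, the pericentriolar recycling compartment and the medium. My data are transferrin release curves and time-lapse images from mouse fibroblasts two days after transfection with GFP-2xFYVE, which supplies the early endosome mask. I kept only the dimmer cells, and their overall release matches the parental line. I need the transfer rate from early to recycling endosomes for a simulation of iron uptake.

First establish that these cells contain your middle pool. Expressed 2xFYVE competes for PI3P and can remove the pericentriolar compartment much as a Vps34 inhibitor does, even in dimmer cells. Release stays normal, apparently because transferrin leaves early endosomes directly. Your model could fit well while assigning that exit to a transfer that no longer happens.

Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and take confocal stacks of expressers, untransfected cells, GFP-only cells and double C215S probe controls. Measure the fraction of Rab11a beside the centrosome and the fraction of transferrin overlapping Rab11a. Normal values are roughly a half and two fifths. Plot both against GFP intensity, since no safe expression level has been established.

If your selected range falls below the controls, those movies cannot provide a normal transfer rate. Collect a fixed time course in probe-free cells, using endogenous EEA1 and Rab11a as masks. Then fit dR/dt = k₁E − k₂R, where E and R are transferrin in early and recycling endosomes, and include a direct exit from E. The rate you want is k₁.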